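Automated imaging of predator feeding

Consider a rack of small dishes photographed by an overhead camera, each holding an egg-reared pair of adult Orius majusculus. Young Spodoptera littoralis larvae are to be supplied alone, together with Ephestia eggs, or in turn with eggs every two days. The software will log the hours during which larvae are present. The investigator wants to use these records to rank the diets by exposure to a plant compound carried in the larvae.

Such records arise whenever larvae are in view, whether or not a bug attacks them. The three diets will thus score about 100%, 100% and 50% for availability. Removal behaves very differently. Per prey period, it falls to about a tenth of the larvae-only value with eggs alongside, and to about a third with eggs in between.

Use the images to count larvae at the start and end of each period. Supply equal surpluses for two or three cycles, and include predator-free dishes, whose losses should be clearly below those under exclusive feeding. Subtract this background and calculate removal per living bug per prey period. Divide each mixed-diet value by the larvae-only value, then multiply by the fraction of time larvae were present. Expect roughly 10% for simultaneous feeding and 15% for alternation. To learn whether larvae benefit the bugs, add eggs alternating with no prey, starting half the dishes on each phase.

Will this reliably give the ingested dose? That is not assured. Vanished larvae may not have been eaten, and the step from removal to dose has yet to be tested. Rank the diets provisionally by counted removal, with exclusive feeding as the worst case.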